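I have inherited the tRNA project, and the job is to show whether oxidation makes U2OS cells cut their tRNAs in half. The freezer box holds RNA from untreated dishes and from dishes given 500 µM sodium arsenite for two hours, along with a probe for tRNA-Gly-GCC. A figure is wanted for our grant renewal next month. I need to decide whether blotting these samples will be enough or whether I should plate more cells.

A quick figure from those samples would credit oxidation with cleavage it may not have caused. Arsenite makes halves even when the antioxidant N-acetylcysteine (NAC) is present. NAC abolishes the response to menadione, so that is the treatment I need.

I will plate fresh cells for four conditions: vehicle, 5 mM NAC, 100 µM menadione, and menadione with NAC. After two hours I will extract RNA and blot for 5′ halves, which should be induced only by menadione alone.

The signal should also be stronger. Yield depends on RNases escaping their inhibitor RNH1 and on oxidation disabling RTCB, the ligase that probably mends nicked tRNAs. Menadione causes both. Arsenite only frees the RNases, and peroxide only disables RTCB, so swapping to peroxide could leave me with an empty lane. I will reprobe for precursor tRNA-Tyr fragments to see whether RTCB has stopped working.

Labs disagree on this pattern, so my own controls must bear it out. Because NAC can react with menadione itself, I also need rescue by a non-thiol antioxidant before I write the legend.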